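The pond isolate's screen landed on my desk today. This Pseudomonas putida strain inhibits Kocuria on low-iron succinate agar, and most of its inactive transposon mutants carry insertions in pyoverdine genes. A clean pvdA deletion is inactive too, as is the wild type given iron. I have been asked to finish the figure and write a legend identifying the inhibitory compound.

What have we actually shown? Inhibition needs pvdA and low iron, and my legend must stop there for now. Losing pyoverdine synthesis could take another antimicrobial with it, and adding iron merely flips the same switch.

To go further, I need pure pyoverdine on Kocuria, on succinate agar, across the concentrations our isolate reaches, alongside iron-loaded and solvent blanks. Slight inhibition would leave the zone unexplained. I will also measure pyoverdine in the remaining inactive mutants and compare production with activity in other media. Finding it plentiful where activity is absent would argue against it acting alone.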